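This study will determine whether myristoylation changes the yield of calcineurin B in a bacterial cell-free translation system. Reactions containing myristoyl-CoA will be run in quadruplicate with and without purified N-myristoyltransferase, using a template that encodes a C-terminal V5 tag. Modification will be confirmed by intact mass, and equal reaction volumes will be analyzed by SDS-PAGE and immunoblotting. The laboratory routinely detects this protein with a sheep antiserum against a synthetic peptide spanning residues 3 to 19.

Yield will be calculated from anti-V5 signal. The sheep serum may give little or no band for myristoylated product, since neighboring myristate can block recognition even after denaturation and from outside the immunogen. Evidence for this is narrow, so dilutions of fully modified and unmodified standards will be probed with both antibodies. Within the linear range, the modified standard's serum-to-V5 ratio will be divided by that of the unmodified standard. Only a value near one will qualify the serum for measuring yield. A value near zero will restrict it to reporting unmodified product.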